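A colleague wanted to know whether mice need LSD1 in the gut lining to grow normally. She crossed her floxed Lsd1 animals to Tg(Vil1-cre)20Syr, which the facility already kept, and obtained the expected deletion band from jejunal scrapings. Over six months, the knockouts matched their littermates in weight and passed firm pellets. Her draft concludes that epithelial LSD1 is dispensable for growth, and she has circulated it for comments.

Taking the resident Cre line and confirming it by PCR is common practice, but a deletion band appears even when many crypts remain intact. With Lsd1, this driver can spare roughly a tenth to two-fifths of the epithelium, which probably keeps the animal well. Complete loss can cause poor weight gain and diarrhea. Her data may show only that partial loss is tolerated.

She should rebuild the cross with Villin-Cre 1000 (JAX 021504), mating Cre-positive fl/+ offspring to fl/fl mice. Before expanding, she should stain Swiss rolls of duodenum, jejunum, ileum and colon from several knockouts for LSD1, with stroma as the positive control. For every segment of every mouse, positive crypts divided by crypts scored should be near zero. Only then should she breed the cohort, weigh it from two weeks of age alongside Cre-negative fl/fl littermates, and repeat the count at sacrifice.

Compensation is an inference, and other groups report mixed results. Staining her present mice will show whether the concern applies to her colony.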